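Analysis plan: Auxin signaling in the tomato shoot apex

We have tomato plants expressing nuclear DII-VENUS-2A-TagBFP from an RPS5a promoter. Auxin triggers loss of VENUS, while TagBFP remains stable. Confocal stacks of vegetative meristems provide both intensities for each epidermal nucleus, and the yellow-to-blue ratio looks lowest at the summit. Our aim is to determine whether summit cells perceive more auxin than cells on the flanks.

The primary test will compare the sensor's dip with that of a degron-free line. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads lower at the center without any degron, mimicking hormone perception. Whether tomato does so is unknown, so we will measure its own baseline.

The control will share the sensor's promoter, fluorophores, linker and localization. After confirming meristem expression, we will image both lines identically and align apices by center and primordia.

For each epidermal nucleus, R = VENUS/TagBFP. Dividing each control's ratios by its peripheral median and averaging matched positions across plants gives B(x). We will display B(x) beside the sensor's corrected ratio, R/B(x). This correction is unvalidated and assumes that both lines share the same multiplicative bias.

We will calculate each plant's center/periphery ratio from uncorrected R, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one will support higher central signaling. Applied auxin should lower R in the sensor alone. Until control data exist, the dip will remain uninterpreted.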